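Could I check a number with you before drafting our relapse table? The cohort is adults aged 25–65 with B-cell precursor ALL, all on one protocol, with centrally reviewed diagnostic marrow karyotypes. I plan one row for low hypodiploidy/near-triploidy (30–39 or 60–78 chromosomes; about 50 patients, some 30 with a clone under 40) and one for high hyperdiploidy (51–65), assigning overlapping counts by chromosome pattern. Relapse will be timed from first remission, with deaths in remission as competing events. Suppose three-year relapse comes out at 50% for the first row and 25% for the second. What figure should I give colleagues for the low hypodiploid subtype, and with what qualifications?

Let's start with what we borrow when we pool these karyotypes. The grouping rests largely on leukaemias in which a hypodiploid clone and its doubled copy were seen together. It assumes that doubling leaves a recognisable pattern, mostly two or four copies of each chromosome, and that someone reads that pattern. We have the right material: diagnostic B-precursor marrow, centrally reviewed and assigned by pattern, in adults, where low hypodiploidy is well established.

Could our roughly 20 patients without a clone under 40 have simply gained chromosomes instead? A few might, since poor metaphases can blur the distinction. Suppose five really belong with high hyperdiploidy and relapse at 25%. Removing them takes us from 25 relapses in 50 to about 24 in 45, or 53%. We would need more than half of the 20 to be misassigned to reach 60%, which is unlikely after pattern review. Sampling uncertainty, roughly 14 points either way, is much larger than the plausible bias.

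So we give colleagues about 50% three-year cumulative incidence of relapse, with a rough 95% interval of 35–65%, against 25% for high hyperdiploidy. We label the row low hypodiploidy/near-triploidy and say that it was defined by karyotype, including presumed doubled clones. The figure applies to adults aged 25–65 who reached remission on this protocol, so we report that denominator, with induction failures and remission deaths alongside. The other half are not all alive and in remission.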